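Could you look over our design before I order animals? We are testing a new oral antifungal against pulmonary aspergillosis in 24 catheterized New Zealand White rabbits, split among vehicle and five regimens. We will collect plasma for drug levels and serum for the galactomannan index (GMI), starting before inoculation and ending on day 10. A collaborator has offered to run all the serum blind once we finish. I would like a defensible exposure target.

Ask your collaborator to run the pre-inoculation samples immediately, and allocate no rabbit until you have read its result. Uninfected rabbits sometimes have a persistently high GMI. They look like drug failures and tend to push the target upward. Subtracting baseline cannot reliably recover change near the assay ceiling, and with four per group you can hardly afford exclusions afterward.

1. Plan to screen N/(1 − p) rabbits, where N is enrollment and p the fraction failing. If a quarter failed, you would need 32 on average, and more for assurance. Prevalence is poorly known and screening has not been formally tested, so check one batch before buying many extras.
2. Assay during acclimatization, before catheter surgery. Prespecify a cutoff, beginning at 0.5 and checking it against your uninfected stock. Replace rabbits that remain positive on a fresh bleed.
3. Repeat within a day before inoculation, with same-day reporting, and then randomize. Investigate positives by testing feed, bedding, fluids, and antibiotics.
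4. Collect serum before the first dose, every one to two days, and at euthanasia. Send these as the blinded batch. Keep animals that first become positive after inoculation.
5. Should a baseline-positive rabbit get dosed, exclude its GMI without reference to treatment, retain its pharmacokinetics, and list exclusions by group.
6. Use a linked pharmacokinetic-pharmacodynamic model to obtain each rabbit's exposure, final GMI, and area under the GMI curve. Fit both responses to E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, exposure X, half-maximal exposure X50, and slope H.
7. Choose the exposure measure by giving the same total dose on different schedules. Benchmark the target against a licensed drug's effect at human exposures.
8. Verify that vehicle animals start low and climb. Examine baseline and lung findings before calling any flat, high curve a failure, and show the fit with and without excluded rabbits.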